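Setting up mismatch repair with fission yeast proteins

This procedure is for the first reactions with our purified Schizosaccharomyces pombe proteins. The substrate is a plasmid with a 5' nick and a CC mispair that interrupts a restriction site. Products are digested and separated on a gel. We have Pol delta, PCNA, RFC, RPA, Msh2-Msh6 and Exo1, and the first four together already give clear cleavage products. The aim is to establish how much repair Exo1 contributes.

1. Calculate R = moles of Msh2-Msh6 / moles of PCNA trimer. Abundant Pol delta can restore the site by strand displacement alone. With budding yeast proteins, Msh2-Msh6 suppresses this through its PCNA interaction, even without mispair binding. Expect almost complete suppression at a slight molar excess.

2. Titrate R without nuclease, trying 0, 0.4, 0.8 and 1.3. Suppression and its ratios are not established for fission yeast, so this series tests whether they apply.

3. At a suppressing ratio, run the core of Pol delta, PCNA, RFC and RPA four ways: alone, with Msh2-Msh6, with Exo1, and with both. If the behavior carries over, yield will fall almost to zero with Msh2-Msh6 and recover when Exo1 joins it. About 1 fmol Exo1 per 10 µL is a starting point. Measure the core yield, which need not match the complete reaction.

4. Record total cut DNA and mature product separately. Displacement leaves a flap that slows one fragment while the other runs normally. Mature product gives both expected sizes. Size alone does not prove mismatch-directed repair, since a flap nuclease can mature displacement products without Msh2-Msh6.

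5. Calculate the Exo1 contribution as complete yield minus the yield with Msh2-Msh6 but no nuclease. This is the step that most affects the answer. Subtracting the core lane removes a background that may no longer exist and can make good repair look absent. There is no need to lower Pol delta.

6. Verify a nearly blank lane by raising PCNA above Msh2-Msh6 or reducing Msh2-Msh6. Either should restore product if suppression is responsible. Competition for PCNA is a plausible but unproven explanation.

7. Test recognition separately by putting a mispair-binding mutant into the complete reaction and looking for loss of repair. Such a mutant can still suppress displacement, so the blank lane does not certify recognition.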